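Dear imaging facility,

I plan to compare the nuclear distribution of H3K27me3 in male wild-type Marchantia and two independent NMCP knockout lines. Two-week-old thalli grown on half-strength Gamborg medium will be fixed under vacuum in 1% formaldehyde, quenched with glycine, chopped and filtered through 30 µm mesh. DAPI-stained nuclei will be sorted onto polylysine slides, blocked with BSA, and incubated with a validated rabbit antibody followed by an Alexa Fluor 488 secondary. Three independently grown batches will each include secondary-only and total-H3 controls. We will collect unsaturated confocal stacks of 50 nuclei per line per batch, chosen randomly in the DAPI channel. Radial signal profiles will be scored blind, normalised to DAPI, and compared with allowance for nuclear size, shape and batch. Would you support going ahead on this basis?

The final profile depends on H3K27me3 keeping its position between the living thallus and the slide. Chromatin could relax or rearrange when cells are opened, particularly without a lamina protein, but vacuum fixation comes before chopping. Histones should therefore be crosslinked in place before any mechanical stress, and glycine limits further fixation that might hide the epitope.

Some nuclei will be lost during filtering and sorting. Marchantia thallus nuclei are only several micrometres across, so a 30 µm mesh is unlikely to exclude even misshapen ones. Fragile mutant nuclei might rupture preferentially, although prior fixation makes this much less likely. Chloroplasts also contain DNA, but their weak DAPI signal separates them from nuclei. The thallus is haploid with little endoreduplication, and male material throughout avoids confusing sex chromosome differences with an effect of genotype.

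On the slide, nuclei may flatten, and knockouts may differ in shape from wild type. Either could shift a radial profile without any specific relocation of marked chromatin. However, confocal stacks record that geometry, and the analysis already allows for size and shape. Poor antibody penetration could create a bright rim, but the total-H3 control should show the same artefact. Residual autofluorescence or nonspecific secondary binding would appear in the secondary-only samples.

At the last step, normalising to DAPI could cancel a movement shared by all chromatin. This makes the result a measure of H3K27me3 enrichment relative to DNA, which suits the question, and the DAPI profiles still record any bulk movement. Choosing nuclei in that channel also avoids favouring striking antibody patterns, while two independent knockouts guard against a peculiarity of one line.

None of these risks seems likely to create or conceal a substantial difference between genotypes, because each is limited by the order of preparation or exposed by an existing control. The facility can be fairly confident in supporting the experiment, and it should go ahead as planned.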